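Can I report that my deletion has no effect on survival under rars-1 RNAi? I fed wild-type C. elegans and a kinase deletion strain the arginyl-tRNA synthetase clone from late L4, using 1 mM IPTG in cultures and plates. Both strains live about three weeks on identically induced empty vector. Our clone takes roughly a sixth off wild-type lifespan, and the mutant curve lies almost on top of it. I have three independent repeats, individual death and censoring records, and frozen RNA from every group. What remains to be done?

You can analyze the experiment as it stands and, if the checks below hold, report that you detected no extra sensitivity.

Overlapping curves can mislead when RNAi against an essential gene is so severe that both strains die early. A protective pathway may buffer a partial shortage yet be unable to rescue a drastic one, so having the pathway makes no visible difference. Had your wild type lost something like 40% of its lifespan, I would suggest less IPTG before drawing conclusions.

Your wild type loses only about a sixth. That is a clear but modest stress, with plenty of room for a sensitive mutant to do worse. The response of the animals tells you whether induction is suitable, and with your clone 1 mM is fine.

1. Plot Kaplan–Meier curves for all four groups in each repeat, applying the same censoring rules throughout.
2. Compare the two RNAi-fed strains by log-rank test, stratifying by repeat if you combine the data. Compare the empty-vector groups too.
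3. For each strain and repeat, calculate fractional loss as 1 − (mean lifespan on RNAi / mean lifespan on empty vector).
4. Report the difference in fractional loss with a confidence interval. A nonsignificant test alone does not establish equality, and the interval shows how large an effect you could have missed.
5. Run qRT-PCR on your frozen RNA, with primers outside the fragment in the feeding clone, to confirm that knockdown is similar in the two strains.

If knockdown matches and the interval is narrow and includes zero, write that the deletion did not detectably increase sensitivity to rars-1 RNAi under these conditions. Include the wild-type loss so that readers can judge the severity of the treatment. There is no need to repeat the lifespans with weaker induction.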